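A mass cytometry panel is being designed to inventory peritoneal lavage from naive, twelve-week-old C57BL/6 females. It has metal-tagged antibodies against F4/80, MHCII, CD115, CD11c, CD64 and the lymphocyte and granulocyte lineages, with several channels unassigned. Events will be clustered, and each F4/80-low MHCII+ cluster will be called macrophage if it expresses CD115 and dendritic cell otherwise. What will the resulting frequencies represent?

A cluster's frequency is the sum of all cells that look alike in the measured channels. Among F4/80-low MHCII+ cells, monocyte-derived macrophages and probable dendritic cells share the CD115+ CD11c+ phenotype, and CD64 does not distinguish them. A cluster defined by those markers therefore sums both, whichever instrument reads it.

Assign a channel to RELMα, which reveals the strongly CCR2-dependent, monocyte-derived component. Stain it after surface labeling, fixation and permeabilization, and threshold against a sample lacking only that antibody. After excluding dead cells, T cells, B cells, neutrophils and eosinophils, the F4/80-low MHCII+ totals follow:

Macrophages = CD115+ CD11c− cells + RELMα+ double positives.

Dendritic cells = CD115− CD11c+ cells.

Probable dendritic cells = RELMα− double positives.

Why does the unsplit double-positive subset shrink without Flt3L? The likely explanation is that its negative cells are conventional dendritic cells, which need that factor, although some could be monocyte-derived cells yet to express RELMα. The procedure doesn't depend on settling this, since a separate entry serves either interpretation. Add the channel and report all three frequencies.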